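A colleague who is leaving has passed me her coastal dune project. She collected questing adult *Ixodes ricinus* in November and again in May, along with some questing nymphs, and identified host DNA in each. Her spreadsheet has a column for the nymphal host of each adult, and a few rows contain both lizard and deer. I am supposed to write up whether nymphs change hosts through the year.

These signals arise because ticks digest blood inside midgut cells, where scraps can last through two molts. An adult can show its first meal, its second, both or neither. The first can surface about as often as the second, so even her single-host rows could be larval meals.

I will rename that column "larval or nymphal host, stage unresolved." The lizard-and-deer rows may record two true meals, and I will keep them once I have verified the blanks and ruled out probe cross-reaction. Her questing nymphs will tell me about larval hosts.

For each stage and date, I will calculate detection rates and each host's fraction of all detections, counting it once per tick. Signals generally fade after molting, and not equally for every host, so November and May could differ without any change in feeding. Showing that nymphs switch hosts would take nymphs collected from animals in each season.

Since other groups have had mixed results, carryover may not apply everywhere. I will test it by rearing ticks on two successive blood sources and sampling the adults as they age.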